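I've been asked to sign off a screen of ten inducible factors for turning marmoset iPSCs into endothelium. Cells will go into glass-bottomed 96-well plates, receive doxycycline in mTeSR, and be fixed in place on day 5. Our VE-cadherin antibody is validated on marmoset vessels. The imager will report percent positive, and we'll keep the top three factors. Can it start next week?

My first thought with a monkey line is antibody cross-reactivity, but the vessel validation covers that.

What bothers me more is that convenience has fixed the whole culture history. When every contender goes through one history, those that need another look the same as those that can't do the job at all.

Imaging in the seeding plate means that nothing gets passaged, and we have only one medium. Our bottom seven could therefore include our best factor. With human cells, SOX17 can go from almost no VE-cadherin to over two-fifths positive simply through sparse replating, and ETV2 ranges from roughly 30% to above 90% depending on base medium. I don't know the reason, or whether marmoset cells behave alike.

I'll approve it once it tests passaging and medium for all ten factors. I'll add LaSR basal and plain DMEM/F12 beside mTeSR, with any added growth factors matched, and duplicate the plates. On day 2 the duplicates get Accutase and move to fresh imaging plates coated with laminin-511 fragment, at about 18,000 cells/cm² as a first guess, with 5 µM Y-27632 and doxycycline still present. Both sets need uninduced wells. We'll choose the three only after comparing each factor's best condition.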